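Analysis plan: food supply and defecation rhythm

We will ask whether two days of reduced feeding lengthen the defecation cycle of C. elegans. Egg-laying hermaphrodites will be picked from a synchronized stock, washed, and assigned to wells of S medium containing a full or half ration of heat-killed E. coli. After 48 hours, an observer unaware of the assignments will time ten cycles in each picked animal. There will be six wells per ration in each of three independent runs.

Compare the two rations directly, as assigned, and interpret the difference as the effect of two days at the lower food level. Bench experience indicates that halving heat-killed food in liquid can cause dauer arrest when the animals receiving it are young larvae. The animals here are already laying eggs when allocated. Adults cannot enter dauer, so both groups will be at the same life stage when timed.

The outcome for each worm will be its mean interval between posterior body contractions. Because food is assigned by well, these values will be averaged within wells, giving 18 observations per ration. We will fit a linear model to the well means, with ration as the factor of interest and run as a blocking factor. The full ration will be the reference, and a plot will show every well mean, grouped by run.

The half ration will begin immediately after washing, and the primary result will be the half-minus-full difference in cycle length, in seconds, with its 95% confidence interval.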